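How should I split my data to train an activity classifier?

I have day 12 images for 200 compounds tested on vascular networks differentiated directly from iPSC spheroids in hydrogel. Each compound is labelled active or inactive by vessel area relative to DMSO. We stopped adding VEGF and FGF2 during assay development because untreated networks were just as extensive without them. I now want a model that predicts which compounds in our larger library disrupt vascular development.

Best answer: All your labels come from medium without VEGF and FGF2, so "inactive" only means that area survived in that medium. Without supplements, networks start inside the spheroids. With them, there is more outward sprouting, although the final amount is similar. Drug responses can differ sharply: Notch inhibition with DAPT can leave normal area in basal medium yet prevent vessels in supplemented medium. No data split will repair such labels.

Before training, do the following:

1. Rerun the compounds, including the inactives, with basal wells and wells containing 50 ng/mL VEGF plus 20 ng/mL FGF2 on the same plate.
2. Normalise area and branch measurements to each medium's DMSO wells, and annotate sheets and rounded cells.
3. Keep one label per medium, and call a compound active overall if either is positive.

How many labels will change is unknown, because the evidence covers few compounds. Pilot a varied subset across independent differentiations to gauge this. Once the labels are complete, split by chemical scaffold, keeping all wells for a compound in one fold.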